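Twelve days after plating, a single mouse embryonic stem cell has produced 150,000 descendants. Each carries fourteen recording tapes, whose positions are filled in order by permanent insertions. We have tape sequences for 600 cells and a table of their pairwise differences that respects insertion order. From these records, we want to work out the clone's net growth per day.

Because edits are only appended, an ancestor's tape must be a prefix of every descendant's tape. Its edit count is therefore at most k, the length of their shared prefix.

At editing rate μ, before saturation, about μt edits accumulate by time t. The ancestor's date is thus roughly k/μ or earlier. One misgrouped cell can reduce k to nearly zero.

Lineages initially multiply roughly as exp(rt), where r is birth minus death, so earlier splits imply larger r. This mechanism is unproven, but re-dating a fixed UPGMA topology can more than double r.

It follows that cells must be free to move. Estimate topology and times together, using SciPhy with a 12-day origin, per-tape rates and unequal insertion probabilities. The cheaper alternative avoids the prefix constraint: replace each UPGMA branch length b with 12b/H, where H is root height, and fit a birth-death-sampling model to those times. This assumes steady, unsaturated editing.

Branching times also depend on the sampling fraction, whose effective value may differ from 600/150,000, so estimate it. Finally, test exp(12r) against 150,000 and ln(2)/r against known doubling times.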